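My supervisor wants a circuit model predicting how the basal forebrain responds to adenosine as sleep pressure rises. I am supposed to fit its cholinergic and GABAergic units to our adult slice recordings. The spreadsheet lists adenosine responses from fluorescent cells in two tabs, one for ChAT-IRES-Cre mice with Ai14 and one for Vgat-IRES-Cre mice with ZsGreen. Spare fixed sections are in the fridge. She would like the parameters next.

Fitting each tab directly could blur my two units together. ZsGreen reflects any past Cre expression, and that Vgat cross may mark most cholinergic cells. I'll ask for replacement recordings, made four weeks after injecting adult Vgat mice with about 30 nl of Cre-dependent reporter AAV.

The ChAT tab is probably usable, because virus is generally no more specific than that cross. Still, reliability varies by lab and animal, so both approaches need ChAT staining. Before fitting, I'll stain our sections, omit clearly mislabeled mice, and check that at least 95% of red cells in the recorded area are ChAT-positive.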